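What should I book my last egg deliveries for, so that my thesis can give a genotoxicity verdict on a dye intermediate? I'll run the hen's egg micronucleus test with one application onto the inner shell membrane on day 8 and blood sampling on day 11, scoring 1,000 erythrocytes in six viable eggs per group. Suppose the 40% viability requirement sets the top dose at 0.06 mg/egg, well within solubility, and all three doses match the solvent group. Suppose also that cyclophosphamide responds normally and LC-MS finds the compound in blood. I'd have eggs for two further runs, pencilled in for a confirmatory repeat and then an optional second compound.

A top dose of 0.06 mg per egg is very small for an assay that can accommodate many milligrams. Solubility isn't the limit, and LC-MS rules out a complete failure to reach the blood. Cyclophosphamide shows that the eggs can activate a promutagen and that the scoring detects micronuclei. Six eggs at 1,000 cells each should reveal a clear response, so I would accept the run as negative under its own conditions.

But the positive control differs from the intermediate in an important way: it is given at a dose known to damage chromosomes while the embryo survives. The intermediate's dose is set by whatever kills an embryo treated on day 8, which may have nothing to do with DNA. If that stage is especially vulnerable, lethality could cap exposure below the level that produces micronuclei. Finding the compound in blood doesn't show that there was enough of it, or of an active metabolite. An identical repeat would inherit the same ceiling and could simply reproduce a false negative.

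Pushing the day 8 dose higher would break the viability requirement, and scoring more cells would not increase exposure. Applying it on day 9 might. An older embryo is larger and metabolically more developed, and may tolerate appreciably more, while sampling on day 11 still leaves about two days for micronucleated erythrocytes to appear. I can't know that tolerance will improve for this compound, but finding out matters more to the verdict than starting a second one.

I would book the first remaining delivery for a day 9 dose range-finder, climbing from 0.06 mg per egg, and reserve the last for a full, controlled test of the same intermediate. If higher doses keep at least 40% viability, run that test with day 9 application up to the new limit. If they don't, use it for the day 8 confirmation, and report a second flat result as negative up to a low, toxicity-limited dose. The second compound gives up its slot.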